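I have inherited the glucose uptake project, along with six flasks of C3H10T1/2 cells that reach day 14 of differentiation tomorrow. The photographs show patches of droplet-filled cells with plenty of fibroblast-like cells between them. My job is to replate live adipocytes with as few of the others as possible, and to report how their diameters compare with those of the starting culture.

My passaging habit is to aspirate everything above the pellet, which here could send the adipocytes into the waste trap. This line can yield floaters. Still, I cannot simply skim on faith: OP9 adipocytes at day six settle with their progenitors, and no one knows what makes cultures behave differently.

I'll hold back a mixed sample, then spin the rest at 200 × g for 3 minutes. Nothing gets thrown away until I've looked at the top, the liquid and the bottom for cells with both nuclei and abundant lipid.

If there is a layer, I'll lift it off, wash it and plate it. Nearly all the cells that attach should be lipid-positive, although I'll need size and droplet shape to call them mature. Purity also tells me nothing about how many stayed below, which is poorly documented. I'll count and measure both fractions against the unspun sample, watching cells over 30 µm and any free oil from breakage.

If the adipocytes sink, or we need a particular size class, I'll arrange gentle sorting on a calibrated micropillar array.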